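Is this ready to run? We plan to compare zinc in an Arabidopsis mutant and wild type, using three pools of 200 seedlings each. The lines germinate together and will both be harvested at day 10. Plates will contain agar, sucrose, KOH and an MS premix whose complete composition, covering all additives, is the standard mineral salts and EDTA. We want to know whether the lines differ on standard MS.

The usual worry is that zinc differences change with seedling age, but your lines germinate and are harvested together.

What made me pause was the bought mixture. A commercial version of a recipe may carry extra ingredients, whose effects then get attributed to the organism. With MS, the known example is citrate, which can lower seedling iron and produce a zinc difference between genotypes that would look alike on the standard formula.

For that to happen, though, something has to bring citrate into the plate. Your premix's composition accounts for every additive and includes none, and you aren't adding a citrate buffer. You have the medium that your question is about.

Go ahead with the premix. Adjust to pH 5.7, harvest as planned, and report the mutant-to-control zinc ratio with the seedling age and the product used.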